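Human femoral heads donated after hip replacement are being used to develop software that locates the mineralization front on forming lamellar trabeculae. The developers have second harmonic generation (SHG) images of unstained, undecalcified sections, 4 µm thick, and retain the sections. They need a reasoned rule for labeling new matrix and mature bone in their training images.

Take the labels from a mineral map of the identical section, registered to SHG on osteocyte lacunae. A simple model shows why.

Write intensity as I = B + TS, where B is background, S is the signal generated by ordered collagen, and T is the fraction surviving attenuation. For deep osteoid (o) and neighboring mature bone (m), imaged together with similar lamellar orientation, subtraction and division give:

R = (Io − B)/(Im − B) = (So/Sm)(To/Tm).

Deep osteoid has few fibrils, but its molecules appear ordered, so So can be substantial. If mineral attenuates SHG, To/Tm exceeds one. R can thus exceed one despite far fewer fibrils, and that is the ordering to expect.

It follows that labeling the brightest matrix as mature reverses the classes. Because both regions emit, the SHG edge also overshoots the front by the band's width, roughly 8 µm where present. Hence mineral defines the front, and bordering signal with little mineral provisionally defines deep osteoid.

Support is limited and attenuation unproven, so measure R across donors and reimage a section after decalcification.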